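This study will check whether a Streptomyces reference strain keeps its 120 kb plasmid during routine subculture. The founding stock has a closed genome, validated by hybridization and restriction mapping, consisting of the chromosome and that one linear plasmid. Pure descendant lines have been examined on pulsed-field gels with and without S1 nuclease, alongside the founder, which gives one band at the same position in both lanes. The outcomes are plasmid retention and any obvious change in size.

Matching bands can undercount plasmids in an uncharacterized strain, where a circle held in the untreated well may join a similarly sized band after S1. Here the validated founding genome contains no second plasmid, and the lines were grown in pure culture, so bands will be scored directly.

We will size each band against the linear ladder and compare it with the founder's. Matching bands will count as retention, and shifted bands as possible rearrangements. Adequately loaded lanes lacking the band will be scored as plasmid not detected. No additional blotting is planned.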